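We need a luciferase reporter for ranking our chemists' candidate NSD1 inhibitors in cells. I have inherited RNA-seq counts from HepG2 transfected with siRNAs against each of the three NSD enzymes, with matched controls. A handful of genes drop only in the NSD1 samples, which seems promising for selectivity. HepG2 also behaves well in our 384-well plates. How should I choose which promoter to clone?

Clone nothing until you know that these cells make NSD1. Its message is barely present in HepG2, roughly 1% of TBP at most. Your selective genes are therefore probably siRNA off-targets or chance, and their promoters would rank compounds on something else.

From the controls, calculate each enzyme's share of the protein-coding total, using length-normalised values, and multiply by 1,000,000. Compare with TBP, distrust values below about 1, and cross-check a public dataset.

Next, put your screening stock beside an NSD1-positive line for a western blot and RT-qPCR, comparing raw Ct values with a control lacking reverse transcriptase. Continue in HepG2 if a band of the proper size disappears after knockdown. Papers describing NSD1 phenotypes in this line cannot settle the matter, and the discrepancy is unresolved.

If nothing is detectable, spend new libraries on a line with verified expression, or compare HepG2 given active NSD1 with HepG2 given a catalytically dead version. Then choose a promoter whose response holds with independent reagents and requires the enzyme's catalytic activity.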